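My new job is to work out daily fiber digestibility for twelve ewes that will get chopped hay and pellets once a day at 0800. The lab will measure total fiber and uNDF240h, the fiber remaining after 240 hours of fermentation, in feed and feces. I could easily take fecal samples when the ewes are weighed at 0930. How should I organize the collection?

Weighing time could mislead me. In dairy cows fed a dry mixed ration each morning, fecal uNDF240h can cycle, so grabs 0–4 hours after feeding can understate digestibility. That is only a risk in ewes, but more animals or mornings would not remove such a bias. If limited to one visit, I would try 1600, borrowing the provisional 8-hour timing from cows, and check it against all-day pools in four to six ewes. My plan is to collect every 2 hours for 72 hours and assay each ewe's 24-hour composites.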